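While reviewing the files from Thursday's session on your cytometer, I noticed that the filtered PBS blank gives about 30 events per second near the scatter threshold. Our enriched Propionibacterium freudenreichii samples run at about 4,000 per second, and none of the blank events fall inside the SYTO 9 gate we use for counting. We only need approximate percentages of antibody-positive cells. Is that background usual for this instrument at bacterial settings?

Yes, about 30 events per second in filtered PBS is normal for a cytometer at bacterial settings. With the scatter threshold low enough to see bacteria, you also pick up a little optical and electronic noise and the odd tiny particle or bubble.

It will not affect your result. The blank is only about 0.75% of your sample event rate, assuming the same flow rate, and none of it enters the SYTO 9 gate. As long as you express antibody-positive cells as a percentage of SYTO 9-positive events, the background is in neither the numerator nor the denominator. You can use Thursday's data as they are, with no subtraction or repeat.

Keep the same settings next time, since raising the threshold to tidy up the blank could cut off your smallest cells. Save Thursday's blank as a baseline and run another at the start of each session. If it ever climbs into the hundreds per second or starts appearing in the counting gate, run a cleaning cycle and use freshly filtered PBS.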